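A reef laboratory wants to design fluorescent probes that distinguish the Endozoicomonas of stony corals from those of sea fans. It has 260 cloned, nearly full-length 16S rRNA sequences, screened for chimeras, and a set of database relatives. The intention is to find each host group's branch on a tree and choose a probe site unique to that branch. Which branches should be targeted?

Each clone originates from one gene copy in one cell, and an Endozoicomonas cell can carry divergent 16S copies. Differences between clones therefore reflect both strain and copy type. It follows that a pooled tree can split one organism across branches, and two supposedly specific probes could label the same cell.

To isolate strain differences, hold copy type constant. Align clones and references with individual copies from complete genomes, and find blocks that differ within strains and recur across them. Type every sequence by those blocks, references included. Realign one type at a time, allowing for perhaps a third falling outside the commonest.

What remains is one gene with limited signal, so inference methods may still dispute about two-thirds of the splits. Hence, build maximum-likelihood, parsimony, and Bayesian trees, and target only host clades present in all three, preferably spanning several colonies and sites.

How much pooling distorts trees is not well established. Before ordering probes, mark type and host on the unfiltered tree to see which the branches follow.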